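When is it safe to say that two things aren't connected? Physiologists test pairs of neurons in rat brain slices with fine pipettes, and can find very few links despite flawless recordings. Imaging without pipettes finds more. Possibly the ATP and GTP escaping from the pipettes silence synapses before the test begins.

Microbiologists can be fooled by an absence too. They judge secreted polysaccharide by growing bacteria on Congo red, but the dye holds back some mutants with damaged envelopes, and thin growth passes for poor production. With the dye, and perhaps with the pipettes, the means of looking helps to remove the thing sought. That brings me to your plan.

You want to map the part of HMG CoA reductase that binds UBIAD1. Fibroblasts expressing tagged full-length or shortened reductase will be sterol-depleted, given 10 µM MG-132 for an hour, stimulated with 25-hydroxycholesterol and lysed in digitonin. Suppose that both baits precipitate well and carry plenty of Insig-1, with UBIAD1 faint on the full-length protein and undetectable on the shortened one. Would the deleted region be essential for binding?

Your MG-132 stands where the pipette solution and the red dye stood, acting on the cells before you take any reading. Strong bait and Insig-1 bands are your flawless recording. The inhibitor improves both, yet reduces associated UBIAD1, although the evidence is modest and the cause uncertain. With binding already depressed, a deletion that merely weakens it could seem to abolish it. You could say only that binding was undetected in proteasome-inhibited cells.

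Please test both constructs with and without inhibitor on the same day, each with vehicle or 1 µg/ml sterol. Harvest at 45 minutes to limit degradation, and add dishes if the bait runs low. Subtract background and divide UBIAD1 by precipitated bait. Draw your map from the inhibitor-free samples, once full-length reductase shows clear sterol-induced binding there.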